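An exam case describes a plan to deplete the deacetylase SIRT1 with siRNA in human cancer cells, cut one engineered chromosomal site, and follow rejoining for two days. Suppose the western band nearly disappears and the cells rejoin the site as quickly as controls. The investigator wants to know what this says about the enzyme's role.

**Does this show that SIRT1 is dispensable?**

No. In such cells, strong bulk knockdown can leave substantial SIRT1 chromatin immunoprecipitation (ChIP) signal at the break, with recruitment merely reduced or delayed.

**What evidence would support that conclusion?**

Measure SIRT1 and its substrate mark, H4K16ac, by ChIP beside the break, normalized to input, before cutting and throughout repair. Unchanged repair counts, within assay sensitivity, when controls recruit clearly and knockdown cells never do.

**What should the investigator do now?**

She should report the requirement as unresolved and run both ChIP time courses alongside rejoining.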